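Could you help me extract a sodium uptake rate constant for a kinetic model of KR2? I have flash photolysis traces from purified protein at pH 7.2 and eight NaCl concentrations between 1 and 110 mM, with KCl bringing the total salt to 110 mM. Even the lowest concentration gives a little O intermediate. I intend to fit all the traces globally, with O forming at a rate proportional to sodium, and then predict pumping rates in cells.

Your series changes two substrates at once. KR2 pumps potassium weakly, and potassium is highest exactly where sodium is lowest. The fit would credit its signal to sodium and distort your predictions, even if the resulting constant looked plausible. Here is what I would do.

1. Repeat the series with N-methyl-D-glucamine (NMG) chloride as the balancing salt, since the pump cannot carry NMG. Keep pH and ionic strength unchanged, and avoid NaOH and KOH when adjusting buffers.

2. Overlay three traces: 110 mM sodium, 1 mM sodium in NMG, and 1 mM sodium in potassium. Expect hardly any O in NMG, and assign the excess in the third trace to potassium. Laboratories disagree on this behaviour, so verify it by titrating potassium against NMG while holding sodium at 1 mM.

3. Put those solutions inside cells under whole-cell voltage clamp, because an outward pump loads from within. Trafficking signals on both ends of the protein help if currents are tiny.

4. Fit two exponentials after the light goes off, and combine their amplitudes and lifetimes as τ = (A₁τ₁ + A₂τ₂)/(A₁ + A₂). Until saturation, extra substrate should give more stationary current and a shorter τ.

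5. Before adding a proton branch to the model, vary internal pH from 6 to 9 at low sodium, using a known proton pump as a positive control. An unchanged stationary current argues against that branch, though very tight proton binding remains possible. A loss at acidic external pH without slower kinetics may just be inactivation.

6. Record flash-induced currents at the sodium and pH of your spectra. Weight components by charge, Aτ, because the slowest can carry about half at high sodium.

Now fit the sodium constant to the NMG series, and give potassium its own term when including the older data. Calibrate pumping predictions against currents, because O amplitude can change without transport changing, and missing O does not establish proton pumping.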